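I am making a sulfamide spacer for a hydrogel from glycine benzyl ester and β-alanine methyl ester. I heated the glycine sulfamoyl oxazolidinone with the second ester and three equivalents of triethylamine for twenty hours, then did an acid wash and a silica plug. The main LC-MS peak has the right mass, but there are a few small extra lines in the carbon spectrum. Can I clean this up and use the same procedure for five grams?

Yes, purify it and keep your procedure. Extra carbon lines after this reaction deserve special attention when the partners have acidic hydrogens at stereocentres. Prolonged heating with base may then produce a diastereomer that has the same mass and is hard to remove. Glycine and β-alanine are both achiral, so your product has no configuration to lose, and switching to a cold sulfamoyl chloride coupling would bring no stereochemical benefit.

Treat the lines as ordinary impurities. First compare them with your solvents, both starting materials, triethylammonium salts and the oxazolidinone released during coupling. Check for benzyl alcohol too, in case some ester was cleaved. Then search the LC-MS data for hydrolysed product and the two symmetrical sulfamides, all of which differ in mass from your target.

Replace the plug with a proper column, or recrystallize if the material is solid, and repeat the spectra to confirm that the extra lines have gone. You can then run the five-gram batch, following conversion as usual and applying the same purification.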